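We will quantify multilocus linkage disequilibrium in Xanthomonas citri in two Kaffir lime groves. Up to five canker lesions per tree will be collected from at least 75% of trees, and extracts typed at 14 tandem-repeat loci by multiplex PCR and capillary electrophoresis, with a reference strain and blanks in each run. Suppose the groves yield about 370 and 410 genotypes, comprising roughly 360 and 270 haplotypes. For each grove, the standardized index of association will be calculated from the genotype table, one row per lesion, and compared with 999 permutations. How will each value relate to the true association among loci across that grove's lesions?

I start with the bacteria in a lesion, which become an extract, fourteen fragment sizes and one row. A mixed lesion could lose its minor strain or yield a composite haplotype, but taking the dominant peaks usually recovers the dominant strain. Composites and sizing errors would need to be common to weaken the association much, and the reference strain guards against sizing drift.

Next, the rows become pairwise mismatch counts, and I wonder whether repeated haplotypes inflate their variance misleadingly. The first grove has only about ten repeat rows, so their effect should be tiny. The second has about 140, which could raise the index appreciably if a few clones dominate. But those are real lesions, and the target is association across lesions, of which clonal abundance is a part. Broad tree coverage and the five-lesion cap limit oversampling of any patch. Removing repeats would answer a different question, about association among distinct haplotypes.

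I therefore expect each value to be a reasonable, approximately unbiased estimate of its grove's true association across lesions, probably positive in this largely clonal organism. The permutations test it against independent loci, with a minimum p of 0.001, without identifying its cause.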